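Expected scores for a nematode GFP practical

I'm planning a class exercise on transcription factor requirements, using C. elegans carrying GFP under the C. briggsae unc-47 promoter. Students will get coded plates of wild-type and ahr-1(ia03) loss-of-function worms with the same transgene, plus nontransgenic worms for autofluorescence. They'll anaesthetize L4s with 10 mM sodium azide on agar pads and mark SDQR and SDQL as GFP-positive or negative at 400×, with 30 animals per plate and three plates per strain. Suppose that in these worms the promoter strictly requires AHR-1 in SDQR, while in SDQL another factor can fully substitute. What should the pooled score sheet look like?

The briggsae unc-47 promoter drives GFP in both SDQ neurons in wild-type C. elegans. Under your assumption, losing AHR-1 switches it off in SDQR, while the substitute factor keeps it on in SDQL.

A dark SDQR could also mean a missing cell, but ahr-1 loss affects this neuron's differentiation, migration and axon guidance without eliminating it. It may sit a little out of position, so students should scan the anterior right side for SDQR and the posterior left for SDQL. A negative can then reasonably be read as a silent reporter.

Three plates of 30 give 90 animals per strain. Faint cells, or mosaicism if the transgene is an extrachromosomal array, will pull real positive counts somewhat below the ideal, and gut granules may cause an occasional false positive. The idealised pooled sheet is:

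| Strain | SDQR positive | SDQL positive |
|---|---|---|
| Wild type with reporter | 90/90 | 90/90 |
| ahr-1(ia03) with reporter | 0/90 | 90/90 |
| Nontransgenic | 0/90 | 0/90 |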